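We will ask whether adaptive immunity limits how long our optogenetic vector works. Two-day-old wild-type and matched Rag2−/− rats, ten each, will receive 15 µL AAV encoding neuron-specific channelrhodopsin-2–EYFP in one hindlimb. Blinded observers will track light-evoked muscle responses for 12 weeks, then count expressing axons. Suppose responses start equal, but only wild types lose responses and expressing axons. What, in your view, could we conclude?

If I imagine this conclusion proving wrong, what could the controls have missed? My first thought is EYFP. It is foreign too, and both groups receive the same fusion protein, so an attack on the tag would look just like an attack on channelrhodopsin. That is quite plausible, as is some contribution from capsid responses. But each is still adaptive immunity acting against this vector. The tag would mislead me only if I named channelrhodopsin as the antigen.

Could growth, promoter silencing or direct protein toxicity have caused the loss instead? These would have to affect wild types while sparing matched Rag2−/− rats, which is unlikely given equal starting responses and a mutation whose main effect is to remove mature B and T cells. Losing expressing axons as well as responses also argues against light simply penetrating a larger limb less well.

I would conclude that adaptive immunity limits the duration of this vector's expression and function over 12 weeks, even after injection at two days old. I could not yet say which antigen is targeted, whether T cells or antibodies are responsible, or whether the axons died or merely stopped expressing.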